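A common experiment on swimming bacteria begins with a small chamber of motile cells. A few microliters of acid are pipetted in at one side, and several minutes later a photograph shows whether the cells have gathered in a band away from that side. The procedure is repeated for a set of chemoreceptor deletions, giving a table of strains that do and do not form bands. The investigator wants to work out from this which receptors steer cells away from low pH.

Begin with where the acid goes. Its mixed concentration is stock concentration × added volume / total volume, so 10 µl of 100 mM added to 200 µl gives 4.8 mM. That can lower broth pH by about two units, which you can check by titration.

A late band therefore depends on both steering and behavior in acidified medium. A mutant defective only in the second may lack a band yet flee acid normally. Complementation restores both abilities, buffering removes both stimuli, and salt supplies neither, so these controls cannot separate them.

To isolate steering, shrink the dose while sustaining the gradient. A microinjection needle delivering 100 mM HCl at 0.4 picoliters per minute into 270 µl adds only about 0.15 nM per minute overall. Film five seconds before insertion and 10–30 seconds after, and plot nearby swimmers as 100 × count / mean count before insertion.

Finally, if either of two receptors suffices, neither single deletion abolishes escape. Combined deletions must therefore be filmed too. Losing escape establishes a requirement, though not direct proton detection.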